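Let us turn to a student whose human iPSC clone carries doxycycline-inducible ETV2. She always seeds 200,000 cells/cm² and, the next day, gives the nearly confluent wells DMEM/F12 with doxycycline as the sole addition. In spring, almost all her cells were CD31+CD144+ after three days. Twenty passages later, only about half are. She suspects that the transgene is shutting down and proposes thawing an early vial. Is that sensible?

Ordinarily, I would question her medium first. Supplemented media such as LaSR can sharply reduce purity, insulin alone can lower it, and sparse seeding also hurts. Labs report mixed results on this, so test any change of medium in parallel wells. But look at her recipe. She already induces a dense monolayer in unsupplemented, insulin-free medium, so those causes are absent and silencing is a reasonable suspicion. She should thaw the early vial, maintain it under antibiotic selection, and compare ETV2 expression and day 3 purity between the early and late passages.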